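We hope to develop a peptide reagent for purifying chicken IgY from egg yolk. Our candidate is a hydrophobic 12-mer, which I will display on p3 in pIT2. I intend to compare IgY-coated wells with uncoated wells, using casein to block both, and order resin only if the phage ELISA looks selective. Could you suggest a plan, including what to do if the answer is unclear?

If the clone binds casein wells much more than non-displaying phage do, build a second version before giving up. Keep the peptide unchanged and replace the vector's 27-residue His/myc linker with three alanines. That linker can make a selective peptide appear indiscriminate, so the standard construct alone is a poor basis for rejection.

Dilute both versions in parallel from equal virion numbers, on IgY and on casein alone. Include non-displaying phage for each vector and use anti-phage detection.

Is this certain to help? No. It lowers background and preserves binding for one aromatic nonapeptide with human IgG and milk. Your peptide, target and blocker all differ. The comparison will show whether it helps you, though it cannot say whether length or tags mattered.

Keep the long linker if its background is low. If both versions stick, examine the casein, plastic and peptide. If IgY binding disappears, check display and then try an intermediate tag-free spacer. If background falls and IgY stands out better across dilutions, proceed with three alanines, even at a lower overall signal.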